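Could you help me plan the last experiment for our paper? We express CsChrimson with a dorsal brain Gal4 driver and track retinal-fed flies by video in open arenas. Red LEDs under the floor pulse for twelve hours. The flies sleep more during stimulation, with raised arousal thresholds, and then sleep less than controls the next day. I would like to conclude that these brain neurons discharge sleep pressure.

Your LEDs illuminate the whole fly, so they also activate any ventral nerve cord neurons the driver labels. Those could cause the later decrease while brain neurons induce sleep, and video cannot distinguish the sources.

Repeat your protocol with and without tsh-Gal80, including matched controls. Verify that cord expression disappears and brain expression remains. Subtract baseline and control changes, then test whether Gal80 alters stimulation and recovery effects separately. If comparable sleep induction survives without the decrease, withdraw the homeostatic claim. Evidence for this dissociation is narrow, so let your own crosses decide.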